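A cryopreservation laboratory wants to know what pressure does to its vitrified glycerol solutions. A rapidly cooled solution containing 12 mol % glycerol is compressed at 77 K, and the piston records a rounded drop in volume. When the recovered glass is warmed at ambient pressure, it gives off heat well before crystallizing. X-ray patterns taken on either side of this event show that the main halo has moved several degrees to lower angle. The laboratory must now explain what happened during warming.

These observations resemble water's polyamorphic transition, in which one distinct glass converts into another. However, a solute-dominated glass can produce them all by becoming mobile and shedding its densification at nearly the same temperature. You therefore need to establish whether the dense and expanded states have separate glass transitions.

1. Prepare a series running from pure water to a concentrated glycerol reference.
2. Pressure-anneal each glass to expose its transition. One route is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Confirm that it remains amorphous.
3. Scan in a calorimeter to just beyond the first exotherm, avoiding crystallization. Anneal near 128 K for 30 minutes, cool, and rescan.
4. Magnify both traces. A separate, lower glass transition before the exotherm supports polyamorphism. One large transition shared by both scans and resembling the concentrated reference indicates relaxation. The first scan matters most, because even a polyamorphic sample can give a large step on rescanning.
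5. Repeat at heating rates q of 10–50 K/min and fit ln q = constant − E/(R·Tg), where Tg is the onset and R is the gas constant. As a guide from LiCl, the activation energy E is about 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.
6. Record diffraction about every 2 K through the event. A jump with coexisting halos supports polyamorphism, while smooth drift over about 10 K favors relaxation. Broad, overlapping halos can imitate drift, so require agreement with calorimetry.

If the tests indicate relaxation, report that the glass relaxes continuously toward its ambient-pressure structure, and avoid calling it low-density amorphous ice. Glycerol's boundary is estimated at 10–15 mol %, so composition cannot settle this case. Results vary among laboratories, so check in your own series where the lower transition disappears.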